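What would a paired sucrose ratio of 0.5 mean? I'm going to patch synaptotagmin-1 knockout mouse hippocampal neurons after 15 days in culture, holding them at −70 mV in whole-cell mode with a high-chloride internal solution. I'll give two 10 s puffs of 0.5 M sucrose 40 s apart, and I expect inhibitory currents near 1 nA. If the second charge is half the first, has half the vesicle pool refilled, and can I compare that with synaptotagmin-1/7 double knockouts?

Don't call it half refilled yet. In both of your knockout cultures, pipette-to-cell (access) resistance rises about twofold between such puffs. That should depress the second charge, though by how much is unsettled.

With pipette capacitance cancelled, deliver a 5 mV hyperpolarizing step 100 ms before each puff, and divide 5 mV by the transient's peak to get resistance. Multiply each sucrose current by the uncompensated resistance to get its voltage error. Compare raw ratios only if the genotypes have similar rises and errors. Unless those errors are tiny beside the driving force, report 0.5 as approximate relative recovery.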